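A compound that fails to block a protein interaction in a bead assay might be written off as inactive. With lysine-covering molecular tweezers, that verdict can be wrong. Several adhere to the Sepharose beads, which may either remove them from solution or tether the very protein they should release.

A support can also silence a sensor. Split green fluorescent protein mounted in positively charged fibres fails to rebind its missing fragment after low-salt stripping and refolding, probably because the vacant site sticks to the fibre. Neither solid can be treated as a bystander.

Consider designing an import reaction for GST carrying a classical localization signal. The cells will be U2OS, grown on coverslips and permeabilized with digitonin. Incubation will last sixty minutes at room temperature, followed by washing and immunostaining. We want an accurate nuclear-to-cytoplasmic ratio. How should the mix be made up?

Dilute protein will again meet an extensive scaffold, where individually trivial attractions combine to hold it. The cytoplasmic remnants take the place of beads or fibres, with one difference: whatever they capture is counted. The denominator swells, and efficient import appears mediocre. The high salt that rescues the sensor would disrupt transport, so another remedy is needed.

To keep cargo off the remnants, include 0.01% Triton X-100 with 1 µM each of cargo, importin α, importin β1 and NTF2, 2 µM Ran and an energy-regenerating system. Qualitative evidence puts this slightly ahead of 1% BSA, with nuclear accumulation and antibody exclusion preserved. Pipette from an intermediate stock, since 0.25% opens nuclei. Use that higher dose as a positive control when verifying that your treated nuclei keep out an antibody to PARP.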